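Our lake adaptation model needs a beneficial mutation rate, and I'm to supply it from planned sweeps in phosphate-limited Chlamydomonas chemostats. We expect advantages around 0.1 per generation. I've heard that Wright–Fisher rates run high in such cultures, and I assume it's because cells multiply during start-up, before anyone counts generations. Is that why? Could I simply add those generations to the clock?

I'm surer of the effect than of my explanation. For simulated chemostats at this strength, Wright–Fisher returns the right s and about four times the true rate, with credible regions that exclude it. The fitted model doesn't match the process. Start-up growth could be much of that mismatch, but so could timing errors from disregarding overlapping generations and nutrient-dependent growth. Shifting the clock would stake the lake predictions on a hunch.

Fitting the whole chemostat does work in simulation. I'll give the ancestor, focal mutant and other beneficial mutants growth rates gᵢ = rᵢS/(S + k), for phosphate S, maximum rate rᵢ and half-saturation k. Each density xᵢ changes at xᵢ(gᵢ − D), and phosphate at D(S₀ − S) − Σxᵢgᵢ/Y, given dilution D, feed S₀ and yield Y. Short Poisson steps will handle division, washout and mutation.

Algal settings might change the size of the bias, so I won't just divide by four either. I'll fit this simulator by neural posterior estimation and pass its rate distribution to the lake modellers.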